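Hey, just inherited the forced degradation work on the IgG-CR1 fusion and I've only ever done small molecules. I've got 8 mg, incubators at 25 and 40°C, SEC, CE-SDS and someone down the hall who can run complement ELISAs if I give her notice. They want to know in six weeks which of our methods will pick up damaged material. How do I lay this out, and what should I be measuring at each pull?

Make deliberately damaged samples and see which methods distinguish them from control. Unlike small molecules, proteins can lose activity while looking chemically intact.

1. In week one, book alternative and classical pathway ELISAs and prepare 200 µg aliquots at 1 mg/mL in formulation buffer. Keep controls and 2 mg spare at -80°C.
2. Pull 40°C samples at 3, 7, 14 and 28 days, and 25°C samples at 14 and 28.
3. Separately try pH 3.5, pH 9, 0.03% peroxide and shaking for 24 hours each, then neutralize or buffer-exchange.
4. At every pull, record appearance, A280, SEC for aggregates, and reduced and nonreduced CE-SDS for fragments. Freeze some for batched complement inhibition ELISAs. Two CR1 units probably grip clustered C3b together, so losing one can cut alternative pathway potency far more than classical. If you see that pattern, check CE-SDS for clipping.
5. Finish testing in week five, leaving week six for repeats.

If potency falls while SEC and CE-SDS look unchanged, outsource peptide mapping for oxidation and deamidation.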